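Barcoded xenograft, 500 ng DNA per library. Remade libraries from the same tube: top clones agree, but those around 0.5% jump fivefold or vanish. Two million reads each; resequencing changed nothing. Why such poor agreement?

Most likely too few barcode molecules are getting into each PCR. Resequencing changed nothing, and a 0.5% clone should get about 10,000 reads, so the variation arises when the library is made.

If your 500 ng were all barcoded, diploid human DNA, it would represent about 75,000 cells. A 0.5% clone would contribute around 375 copies and vary by only about 5%. Fivefold jumps and dropouts suggest just a few copies, so your effective input may be a hundredfold lower than it looks.

The causes I'd consider, in order, are these:

- Much of the DNA may be mouse, or come from tumour cells without the barcode. Deplete mouse cells or sort for the barcode's reporter before extraction, and take viable tumour tissue.
- Little of the DNA may be amplifiable because it is degraded, inhibited or overestimated by NanoDrop. Measure it by Qubit, check its size, and clean it up or extract again.
- The preparation may have a bottleneck, such as inefficient early cycles or a tiny transfer between rounds. Optimise the first PCR and carry more of it forward.

The quickest test is qPCR or ddPCR of the barcode's constant region in that same tube, alongside DNA from the barcoded cell line. Run it neat and diluted tenfold. A higher corrected count after dilution indicates inhibition. If both are low, a human-specific assay will separate scarce amplifiable human DNA from missing barcodes. Plenty of copies points to the preparation.

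Next time, aim for at least 20,000 measured barcode copies per library, giving 100 copies of a 0.5% clone and about 10% sampling error. Spread the DNA over as many first-round reactions as necessary, pool them, and make two independent libraries. Extra cycles won't recover molecules that were never there.

If DNA is limiting, add unique molecular identifiers before amplification so you can count the templates sampled. For the existing data, quantify only clones above the frequency where replicates agree, and don't interpret dropouts as extinction.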